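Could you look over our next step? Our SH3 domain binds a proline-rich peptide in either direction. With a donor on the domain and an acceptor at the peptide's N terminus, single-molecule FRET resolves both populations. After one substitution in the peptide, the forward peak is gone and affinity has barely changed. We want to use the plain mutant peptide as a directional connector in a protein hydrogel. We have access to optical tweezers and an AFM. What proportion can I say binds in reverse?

Your peak vanished from a peptide carrying an acceptor, and the hydrogel peptide will have none. That dye meets different surroundings in each direction and may penalize forward binding alone. Wild type could tolerate this while a mild substitution pushes the peak below detection, with reverse binding preserving affinity. Without dye, forward might even predominate, so quote no proportion yet.

Model the dye in both poses and choose a second site clear of both interfaces and the substitution. Then see whether pulling distinguishes the directions. Tether at defined sites, require a marker domain to unfold on each partner, and classify entire traces. The proportions should be independent of speed and respond oppositely to opposing mutations. If the complex is too fragile, you need another dye-free readout.

The deciding experiment is mutant with and without dye in that same assay, ideally beside both wild-type forms. For each forward fraction f, compute f/(1−f). Dividing labeled by unlabeled gives dye bias, and dividing unlabeled mutant by unlabeled wild type gives the substitution's effect. Check longer contact times, because gels age, and quote 1−f for the plain mutant.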